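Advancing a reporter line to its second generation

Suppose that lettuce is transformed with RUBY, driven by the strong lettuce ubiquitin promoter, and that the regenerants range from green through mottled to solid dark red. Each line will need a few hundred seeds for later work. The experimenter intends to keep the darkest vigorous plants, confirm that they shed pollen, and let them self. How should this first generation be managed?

Choose parents by counting their seed. Solid dark red primary transformants can grow vigorously and shed yellow pollen, yet give only about 0–50 selfed seeds apiece. Keeping these alone can cost the experimenter whole lines. They fail as pollen donors but do set seed with wild-type pollen, so they belong on the female side of a cross.

Sow wild-type lettuce to bloom alongside the transformants. When flowering begins, take a few red and a few green plants. On each, tag about ten heads to self and another ten whose stigmas you wipe with wild-type pollen. Count filled seeds per head after two to three weeks, and divide the seed requirement by that figure to find how many heads are needed. Crossing provides progeny, though the harvest may be no larger than from selfing.

Mottled plants set seed more often and can have solid red offspring, so retain them in reserve. Continue pollinating the darkest plants until the counts show that selfing will meet the requirement.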